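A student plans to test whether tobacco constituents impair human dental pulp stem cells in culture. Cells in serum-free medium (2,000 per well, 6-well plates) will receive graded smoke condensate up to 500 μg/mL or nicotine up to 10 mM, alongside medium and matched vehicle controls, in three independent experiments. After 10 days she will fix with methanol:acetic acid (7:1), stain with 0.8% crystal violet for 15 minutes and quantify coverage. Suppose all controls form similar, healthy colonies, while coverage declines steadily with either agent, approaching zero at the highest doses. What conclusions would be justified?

Sparse cells without serum have little neighbour support or protein to bind condensate constituents, so they may respond at lower doses than dense cultures would. Low density is intrinsic to a colony assay, however, and the healthy controls show that these conditions support growth. Density could shift the curve, but would not create a dose response to harmless agents.

Nicotine is also a weak base. At 10 mM, the free base can briefly raise medium pH, although bicarbonate and incubator CO2 should limit the lasting shift to roughly 0.1 to 0.2 units, too little to eliminate colonies. It also accumulates in lysosomes at millimolar levels, which is real toxicity but need not involve nicotinic receptors.

Solvent and processing are unlikely explanations. The matched vehicle controls grow normally, and fixation and staining are identical across wells. Any condensate residue that retained crystal violet would increase apparent coverage, opposing the observed trend.

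The justified conclusion is that smoke condensate and nicotine each reduce colony growth of dental pulp stem cells in a dose-dependent manner under these conditions. Coverage combines attachment, survival, proliferation and cell spreading, so it does not identify which is impaired, nor establish the same effect at the exposures found in smokers' pulp.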